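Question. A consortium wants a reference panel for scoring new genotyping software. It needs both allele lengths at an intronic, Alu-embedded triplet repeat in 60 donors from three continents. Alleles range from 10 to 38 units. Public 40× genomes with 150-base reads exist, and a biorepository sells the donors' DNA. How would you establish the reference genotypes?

Model answer. The largest targets occupy most of a read. Whenever that is so, few reads happen to cover both ends, and repetitive surroundings make those few harder to place. Here, 38 triplets take up 114 of 150 bases. Probably for this reason, standard callers can disagree with long-read amplicons in most carriers of longer normal alleles. A panel built on such calls could penalise software for finding the right answer.

Fitting within a read is therefore not enough, and the public genomes should serve only for SNP haplotypes. Buy DNA for all 60 donors, amplify from unique flanks, and collect about 3,000 nanopore reads across the repeat from each. Use one basecalling model and one set of repeat boundaries. Even deep nanopore counts can be offset, so check a subset by capillary sizing before releasing the panel as a benchmark.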